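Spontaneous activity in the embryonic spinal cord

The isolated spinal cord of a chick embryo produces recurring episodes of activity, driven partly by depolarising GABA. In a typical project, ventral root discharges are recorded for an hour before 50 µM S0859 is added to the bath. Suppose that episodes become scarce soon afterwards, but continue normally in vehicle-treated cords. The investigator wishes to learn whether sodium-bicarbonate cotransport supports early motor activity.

A hasty report would credit the transporter with a slowing that receptor blockade could also produce. At this concentration S0859 can eliminate postsynaptic GABA-A responses within minutes without suppressing glutamatergic currents. Where GABA excites, that removes drive. Finding acidification would not settle the matter, since both actions can coexist. Evidence for the block is limited to hippocampal culture, so test the cord itself.

1. Match the embryonic age, dose and exposure. Add tetrodotoxin and apply 30 µM isoguvacine focally before, during and after treatment. Spontaneous currents are unsuitable because they dwindle whenever a network quietens.
2. Record whole-cell at several voltages, with defined chloride and strong pH buffering. Fit I = g(V − E_GABA), and compare the fractional loss of g with that in vehicle.
3. If g falls, match the loss with gabazine and count episodes again. Similar slowing means receptor inhibition could account for the result.
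4. Knock down the transporter and confirm impaired pH recovery.

Assign the transporter a role only if episodes also slow under a manipulation that leaves GABA-A conductance intact.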